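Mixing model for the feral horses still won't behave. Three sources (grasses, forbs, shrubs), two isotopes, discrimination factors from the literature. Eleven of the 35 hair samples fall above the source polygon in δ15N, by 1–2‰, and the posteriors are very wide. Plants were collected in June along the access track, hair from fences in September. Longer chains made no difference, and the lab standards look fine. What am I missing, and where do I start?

My best bet is that your plants don't represent what the horses ate. Trackside June samples miss wet flats, springs and heavily dunged lawns, where horses feed and δ15N can be several per mil higher. The hair may also record another season, since tail hair grows roughly 2 cm a month and can hang on a fence for a long time. Longer chains cannot fix either mismatch.

The next suspect is the discrimination factor. Check that it is for hair relative to diet and applied only once. About 3‰ with a standard deviation of 1‰ is a reasonable starting point for nitrogen, but it varies with dietary protein by enough to explain your gap. Less likely, the high samples come from nursing foals, animals in poor condition, or cattle using the same fences.

Start by plotting the hair against the corrected sources with their standard deviations, marked by fence and hair type. If the whole cloud sits high, suspect discrimination or a general baseline offset. If the eleven cluster by location, suspect a missing feeding area, or one horse sampled repeatedly. Then run a mixing polygon simulation, because points outside the polygon of means may still lie within the 95% mixing region. Don't drop them or tune the factor until they fit.

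Next, collect five to ten samples per plant group in each grazed habitat, including sedges and rushes, as near the relevant season as possible. If this is dry grassland and the eleven are also higher in δ13C, include summer C4 herbs such as amaranths and saltworts. They can be a few per mil higher in δ15N than nearby C3 herbs, though not everywhere, so measure them separately to check. Take fresh dung too, since microhistology or DNA metabarcoding can reveal missing foods and inform priors. Use the basal 2–3 cm of rooted hairs where you can, and include source nitrogen concentrations in the model.

The wide posteriors may be a separate problem. If all three groups are C3 and overlap, two isotopes won't separate them however well you sample. In that case, merge forbs and shrubs if that gives distinct sources, or let the dung provide diet composition and use the hair to compare habitats and seasons.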